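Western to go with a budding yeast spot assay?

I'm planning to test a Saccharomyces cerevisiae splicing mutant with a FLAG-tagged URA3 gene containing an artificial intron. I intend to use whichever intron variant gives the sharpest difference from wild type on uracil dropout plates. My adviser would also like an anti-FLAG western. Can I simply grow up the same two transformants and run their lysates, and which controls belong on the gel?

Run them, but include a dilution series of lysate from wild type carrying an efficiently spliced version of the reporter. That lets you judge whether your chosen variant is suitable for a western at all.

In fission yeast, a weak reporter can separate strains well on plates while making so little spliced product that even wild type is hard to see on a blot. Whether budding yeast behaves this way has not been established, which is why the extra lanes are worthwhile.

If your wild-type band is clear and the mutant band is weaker, carry on with that variant. If the two are clear and equal, look for a different explanation of the growth phenotype. If both are faint while the control is easy to see, load more.

Should they stay faint, the first thing to try is a reporter of intermediate strength. Test a graded set of intron variants in both strains, and look for a solid wild-type band with a reduced mutant band, even if both strains grow. Use that variant for the western and keep the weak one for spotting.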